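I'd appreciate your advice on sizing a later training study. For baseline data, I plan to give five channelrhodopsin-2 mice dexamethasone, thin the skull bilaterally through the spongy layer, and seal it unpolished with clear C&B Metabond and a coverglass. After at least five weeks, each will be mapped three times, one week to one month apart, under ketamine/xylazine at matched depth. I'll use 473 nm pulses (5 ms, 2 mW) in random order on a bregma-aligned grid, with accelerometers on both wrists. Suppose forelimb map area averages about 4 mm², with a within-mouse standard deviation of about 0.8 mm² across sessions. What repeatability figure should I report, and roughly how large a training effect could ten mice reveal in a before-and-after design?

Let's check what else the preparation does. Dexamethasone can affect plasticity, and drilling and curing cement can irritate the cortex, but five weeks should let those acute effects subside. Ketamine/xylazine alters excitability, but we match depth, and the remaining variation is already in our 0.8 mm².

Could the window cloud? Thinned bone can regrow, but clear cement fills the surface roughness and the coverglass keeps it sealed, so we expect fairly stable transmission for this coarse mapping. Random optical changes are also included in our estimate. Steady drift would need to approach 1 mm² to mimic the effect we could detect, which is unlikely and would show as a trend across the baseline sessions.

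So we report a within-mouse SD of 0.8 mm², a coefficient of variation of 20%, and a 95% repeatability coefficient of 2.77 × 0.8, or about 2.2 mm². With one map before and one after, differences have an SD of √2 × 0.8, or 1.13 mm². Ten mice then give 80% power at two-sided 5% significance for a mean change of roughly 1.1 mm², or 28%, assuming similar training responses. Averaging two maps at each stage would bring that towards 0.8 mm².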